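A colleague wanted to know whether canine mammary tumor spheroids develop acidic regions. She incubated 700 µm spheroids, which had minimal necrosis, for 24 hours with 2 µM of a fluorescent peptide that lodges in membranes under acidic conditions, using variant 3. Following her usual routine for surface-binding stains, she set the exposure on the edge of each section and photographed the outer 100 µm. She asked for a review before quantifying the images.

Images like these arise from two processes: peptide adsorbs near the surface, and it inserts where the tissue is acidic. Inserted pH-low insertion peptide (pHLIP) appears to be retained, so a day of accumulation can outweigh slow penetration. The expected result is a moderate rim, a trough about 50-100 µm in, and a much brighter core.

Her photographs therefore probably cover only the nonspecific rim and the trough. They would suggest an inward decline while omitting the strongest signal.

She should repeat the labeling with non-inserting K-pHLIP in parallel, wash, fix in 4% paraformaldehyde, and image entire 5 µm equatorial cryosections without saturating the center. She should then plot background-subtracted intensity in 20 µm depth bins. Tissue counts as acidic where pHLIP rises past the trough while the control stays low.

The expectation rests on a single colorectal line, so she must locate the zones afresh in canine cells. If the center proves dim, varying incubation time and spheroid diameter will help separate inadequate delivery from weak acidification.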